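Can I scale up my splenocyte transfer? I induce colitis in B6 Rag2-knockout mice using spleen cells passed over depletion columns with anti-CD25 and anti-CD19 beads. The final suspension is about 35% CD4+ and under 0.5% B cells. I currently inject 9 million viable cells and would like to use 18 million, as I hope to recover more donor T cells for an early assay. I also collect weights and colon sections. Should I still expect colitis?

Yes, you should still expect colitis, and you can scale up in the ordinary way.

There is a situation in which a bigger inoculum backfires. With whole spleen depleted only of CD25+ cells, going from about 20 million to 40 million can leave recipients healthy. That takes three things at once: a large conventional CD4 pool of around 6 million cells, some CD25−Foxp3+ cells that escape depletion, and B cells, which allow regulatory T cells converted from conventional cells to accumulate.

Your anti-CD19 step removes one of those requirements. At 18 million cells you will give about 6.3 million CD4 cells, but fewer than 90,000 B cells. That is under a hundredth of the 10 million known to be sufficient, and Rag2-knockout hosts supply none of their own. Depleting B cells is exactly what one would recommend to someone who wanted more T cells without losing disease.

I would proceed as follows.

1. Scale the beads and column capacity with the number of spleens, so that the larger preparation is as clean as the present one.
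2. Run your normal purity stain and viable count. Record each subset's dose as its fraction multiplied by the total viable cells injected.
3. Filter the suspension and inject 18 million cells by your established route, into recipients matched for age and sex.
4. Keep a few mice on 9 million in the first run, as you would for any dose change, to learn whether the timing shifts.
5. Follow weights and clinical signs under your approved humane endpoints. Start checking early, since illness could come sooner.
6. Collect colons from both groups on the same day and score them blind.

Twice the cells need not mean twice the speed or twice the recovery, so let that first run set your assay date. You do not need reporter donors or an extra sort to remove residual Foxp3+ cells.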